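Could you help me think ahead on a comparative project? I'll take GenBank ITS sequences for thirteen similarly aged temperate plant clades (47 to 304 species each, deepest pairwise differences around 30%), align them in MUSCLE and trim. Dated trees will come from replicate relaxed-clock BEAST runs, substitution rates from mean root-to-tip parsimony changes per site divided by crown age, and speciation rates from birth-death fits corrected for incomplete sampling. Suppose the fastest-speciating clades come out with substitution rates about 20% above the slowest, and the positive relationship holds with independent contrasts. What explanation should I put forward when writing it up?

Put forward the node-density effect, a measurement artefact, as the leading explanation until you have excluded it. This result would not yet support a biological link.

Parsimony counts at most one change per site on each branch, so it misses repeated substitutions on long, unbroken branches. Extra nodes split those branches and expose more changes. Because your clades are similarly aged, the faster-speciating ones will generally have more nodes between root and tip, and will appear to evolve faster even if the true rates are identical.

With differences reaching 30% and uneven rates among ITS sites, repeated hits will be common. Across a sixfold range in species number, the bias could plausibly account for a 20% difference. Independent contrasts leave it intact, and the sampling correction only addresses speciation rates.

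Re-estimate substitution rates using model-based branch lengths, such as GTR plus gamma. Then repeatedly subsample the clades to equal tip numbers, retaining the crown split, and recalculate those rates. Argue for a biological association only if they still track your original speciation estimates.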